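A crystallographer would naturally assume that product soaked into an enzyme crystal sits like product formed there. Their poses can differ, however, and imposing the soaked pose on a partly reacted crystal leaves stray density resembling a reaction intermediate.

Likewise, modellers of microbial nitrogen conversion expect isotope preferences to be constant. Yet fitted values can shift with the water's isotopic label, probably because they take up oxygen exchange missing from the equations. Both analyses mistake a model's shortcoming for a property of nature.

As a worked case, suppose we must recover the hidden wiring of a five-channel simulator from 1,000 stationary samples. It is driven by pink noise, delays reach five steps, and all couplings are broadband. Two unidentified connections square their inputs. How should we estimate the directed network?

Any method that prescribes how inputs act risks pushing its mistakes into the wiring. Partial directed coherence (PDC) prescribes linearity, much as the crystallographer prescribes a pose. Squared inputs are the missing process, and probably get attributed to bystander channels. The result can be spurious links everywhere, significant even against phase-shuffled surrogates.

Because laboratories report differing outcomes, test for this. Run both PDC and partial mutual information on mixed embedding (PMIME), covering at least five lags. If PDC is much denser and disagrees, distrust even its apparently linear parts. PMIME handles nonlinearity but can fail with band-limited coupling, which is absent here. Prefer it, after checking its false-link rate on about 100 realisations of comparable known networks.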